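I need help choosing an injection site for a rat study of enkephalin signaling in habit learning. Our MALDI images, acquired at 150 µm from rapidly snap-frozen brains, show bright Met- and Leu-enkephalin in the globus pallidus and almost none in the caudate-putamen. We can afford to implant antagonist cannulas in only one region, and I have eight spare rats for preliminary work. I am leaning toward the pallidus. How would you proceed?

Remap with heat-stabilized brains before committing to surgery. Even prompt freezing leaves peptidases able to work, and they can almost erase enkephalins from the caudate-putamen while the pallidus stays visible. Your images therefore cannot rule out either site.

1. Assign half the spare rats to heating and half to your usual freezing. Start both treatments at the same delay, no later than a minute after decapitation.
2. Bring a conductive stabilizer to 95 °C beforehand. Insert the intact, unfrozen brain, evacuate the holder, and run the fresh-tissue program that preserves structure. Let it finish so that heat reaches the core.
3. Only then freeze the brain and store it at −80 °C. Some drying, flattening and small cavities should not matter at your resolution.
4. Image both sets with root-mean-square normalization. In each region, divide dynorphin A(2–8) by dynorphin A(1–8). Successful stabilization raises the parent and lowers the fragment.

Many intact peptides should gain severalfold, although that estimate rests on limited evidence and varies by region. Choose your cannula site using the stabilized maps.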